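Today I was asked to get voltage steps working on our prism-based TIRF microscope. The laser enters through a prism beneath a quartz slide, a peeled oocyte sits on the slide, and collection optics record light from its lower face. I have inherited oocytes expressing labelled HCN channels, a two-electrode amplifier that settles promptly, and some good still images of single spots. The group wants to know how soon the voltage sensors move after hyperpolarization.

What does current have to cross to reach the membrane I can see? It must run sideways between cell and quartz, and the prism changes nothing about that. If the membrane seals down, my patch will lag while the amplifier looks perfect.

I can estimate the lag as ρCa²/(6h), using resistivity 0.8 Ω·m, capacitance 0.01 F/m², a contact radius of 150 µm and gap height h. I get about 6 ms at 5 nm and a tenth of that at 50 nm, with folds making both worse.

My instinct is to block with BSA, but a few nanometres of protein hardly opens that path. I need a wet, conducting spacer that still leaves the membrane within about 100 nm of the surface. Large polyethylenimine (PEI) does this. I would have dismissed a polycation as glue, and that would be a mistake.

First I'll clean the slides in piranha, adding three parts 30% peroxide slowly to seven parts concentrated sulfuric acid. I need training, the hood and protective gear, with no organics nearby and no sealed vessels. After plenty of rinsing, the slides can wait underwater. On the day, I'll blow one dry with nitrogen and seat a cured silicone well on it.

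My saline will be, in mM, 96 NaCl, 2 KCl, 1 MgCl₂, 1.8 CaCl₂ and 20 HEPES, at pH 7.4. In it I'll dissolve 750 kDa PEI to 8.6 mg/mL, taking the nominal 200 mM to mean monomers. I'll coat for 30 minutes, wash thoroughly with saline and keep the well full. Then I'll shrink an oocyte hypertonically, remove its vitelline membrane and settle it in.

I don't know the layer's thickness or whether it permits submillisecond clamping. So I'll time di-8-ANEPPS responses on coated and uncoated quartz, and alter the coating or shrink the footprint until charging outruns the sensors severalfold. I also need visible single spots whose average reproduces the ensemble signal. Anything fast gets checked by cut-open fluorimetry.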